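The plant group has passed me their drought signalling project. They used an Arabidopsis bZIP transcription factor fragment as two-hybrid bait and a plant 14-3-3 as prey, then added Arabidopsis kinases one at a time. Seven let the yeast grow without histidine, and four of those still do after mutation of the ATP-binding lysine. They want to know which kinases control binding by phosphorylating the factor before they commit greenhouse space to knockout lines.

A quick answer naming three kinases would wrongly treat the other four as excluded. Since 14-3-3 proteins bind many kinases, any of those four might tether the partners while also phosphorylating the factor. If tethering gives enough HIS3 expression, the lysine mutant will grow regardless. I will list them as not needing activity in yeast, with phosphorylation undetermined.

First I will retest all seven alongside dead-kinase and empty-prey controls, dropping whatever is erratic or independent of prey. Then I will see whether active and dead kinases co-immunoprecipitate with the 14-3-3. That tells me whether tethering is plausible, but it eliminates nobody.

The decision has to come from outside yeast. For human proteins I would use mammalian cells, and here leaf protoplasts are the natural counterpart. Every remaining hit gets three replicated transfections, pairing the factor with active kinase, dead kinase or empty vector, with blots to confirm comparable expression. I will immunoprecipitate the factor and take the ratio of phosphoprotein stain to total protein. With matching lysates, I will measure how much binds recombinant 14-3-3 on beads relative to input.

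I will recommend each kinase whose active form beats both controls on both ratios, beyond replicate noise, whichever yeast group it came from. The others get "not detected", as the stain could miss one site among many.

After that I will titrate both kinase forms against a promoter reporter, starting with candidates that needed activity in yeast and do not bind 14-3-3.

The evidence for masking is limited, and I am extending the reasoning to plants, so I need to check that protoplasts yield enough factor to stain. Overexpression also provides only candidates. The knockouts will address physiological relevance, while identifying the site needs a non-phosphorylatable mutant and proving direct phosphorylation needs purified proteins.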